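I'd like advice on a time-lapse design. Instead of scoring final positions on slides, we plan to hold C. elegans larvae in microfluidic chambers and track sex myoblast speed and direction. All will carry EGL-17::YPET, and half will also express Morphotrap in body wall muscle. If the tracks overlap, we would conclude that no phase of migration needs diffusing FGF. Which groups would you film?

Change the perturbation before filming. Muscle Morphotrap does not visibly capture EGL-17::YPET, and migration stays normal although dispersal is required. Finer tracking cannot make that a test of dispersal. Use EGL-15(5a) in body wall muscle as a receptor sink with egl-17::mNeonGreen, and measure myoblast ligand by spinning disk against controls matched for stage and position. Expect partial depletion, with about half the cells ending up misplaced. For a block, use egl-17::mNG::nlg-1TM, with tethered ligand expressed in myoblast-contacting muscles of otherwise wild-type animals as its activity control. Film the sink, tether and free-ligand groups side by side.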